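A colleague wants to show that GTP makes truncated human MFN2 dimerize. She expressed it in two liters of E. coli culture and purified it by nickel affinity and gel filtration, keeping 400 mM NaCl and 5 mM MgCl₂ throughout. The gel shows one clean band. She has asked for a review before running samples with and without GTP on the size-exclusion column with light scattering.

Remake the protein without magnesium, using 1 M NaCl for lysis and Ni-NTA and 800 mM NaCl for overnight dialysis. Introduce 5 mM MgCl₂ and 150 mM KCl only at gel filtration. Her present buffers leave MFN2 loaded with bacterial nucleotide and largely dimeric, because GDP escapes slowly and the dimers survive hydrolysis. Both injections would look much alike, hiding the response to GTP. Before using the new batch, she should confirm a mass near 50 kDa and check a denatured aliquot for nucleotide by HPLC, since monomers can also carry GDP.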